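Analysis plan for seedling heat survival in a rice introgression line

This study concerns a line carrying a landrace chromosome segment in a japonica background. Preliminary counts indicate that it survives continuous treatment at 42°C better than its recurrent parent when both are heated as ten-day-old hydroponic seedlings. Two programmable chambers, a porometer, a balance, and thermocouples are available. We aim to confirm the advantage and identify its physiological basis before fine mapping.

Rationale. Survival at one humidity would confound water retention with other tolerance, because shoots can dehydrate lethally despite continuous root immersion. Our primary quantity will therefore be the change in the genotype survival gap between two humidities.

Treatments. Both genotypes will be heated at 60% and near 100% relative humidity, with abundant solution restored daily. Chamber readings will be converted to vapor pressure deficit in kPa using 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100), with T in °C. The settings correspond to about 3.3 kPa and nearly zero. We predict better survival near saturation, notwithstanding weaker evaporative cooling.

Replication. Pilots of around three and four days will identify a duration that avoids complete mortality or complete survival. Three independent experiments will each include about 50 seedlings per genotype and humidity, scored after ten recovery days.

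Primary analysis. Within each experiment, we will calculate line minus parent survival at each humidity and report the difference between those gaps, with its uncertainty across experiments. Contraction near saturation will implicate water loss. An advantage that endures will suggest additional protection. Both may occur.

Supporting measurements. Leaves collected at 0, 12, 24, 36, and 48 hours will provide relative water content, calculated as 100 × (fresh weight − dry weight)/(turgid weight − dry weight), with turgid weight taken after an overnight soak. Late samples matter because divergence can take a day. We will also measure stomatal conductance and density, and assess heat shock protein induction within the first 30 minutes.

Temperature check. Leaf and solution temperatures will be logged throughout. Greater water loss and mortality at 60%, without hotter plants, will be read as probable dominance of dehydration over cooling.

Scope. Prior support is confined to one cultivar background and lacks leaf temperatures, so we assume no effect size. Conclusions will apply only to seedlings under prolonged chamber heat.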